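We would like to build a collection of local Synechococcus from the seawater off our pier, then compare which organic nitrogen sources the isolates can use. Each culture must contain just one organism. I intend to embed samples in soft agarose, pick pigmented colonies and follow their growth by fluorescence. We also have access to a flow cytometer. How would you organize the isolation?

Raise your colonies on a membrane above helper bacteria, and screen every pick. Embedded colonies often carry heterotrophs, which could process your nitrogen sources themselves. Coastal water does yield Synechococcus colonies on membranes, but you will have to establish whether yours are pure.

Prefilter the water at 0.8 µm and count the cyanobacteria. Make 0.3% low-melting-point agarose in seawater with Pro99, 1 mM fresh sulfite and 6 mM bicarbonate. At 35°C, add Henriciella to 100,000 cells/mL and pour. Cover the set gel with a 0.2 µm polyethersulfone membrane and immediately spot 10 µL portions at 125 cyanobacteria/mL. Separately, run stronger spots, up to undiluted, and a pour plate.

Dry the spots completely, allowing 30–60 minutes in a laminar flow hood. Incubate sealed and upright for four to six weeks.

Transfer many colonies from the weakest spots that grow into 200 µL of Pro99 each, and test 20 µL in 180 µL of marine broth. Confirm by SYBR Green cytometry after growth and after expansion. Keep the clean isolates and replate the rest.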